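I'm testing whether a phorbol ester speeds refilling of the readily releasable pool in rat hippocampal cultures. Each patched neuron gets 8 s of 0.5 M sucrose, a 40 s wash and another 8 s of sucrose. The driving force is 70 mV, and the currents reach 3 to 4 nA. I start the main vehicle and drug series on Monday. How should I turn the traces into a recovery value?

Most people would divide the second charge by the first and call that the fraction refilled. The difficulty is that the first application can worsen electrical access to the cell. Resistance may roughly double, though the size is poorly established and needs checking on your rig. At 4 nA, going from 8 to 16 MΩ uncompensated would take about 30% off the second peak even with a full pool, and usually less off the charge.

Before Monday, add a −5 mV step 100 ms ahead of each application. Calculate access resistance as 5 mV over the capacitive peak, and report both values and their ratio for drug and vehicle. Choose rejection limits now, and use compensation where it is stable.

Your currents are large enough to warrant a sensitivity check. Convert each current magnitude I to I/(1 − IR/70 mV), with R the uncompensated resistance, before removing the steady component and integrating.

Present the raw ratio as relative recovery, drug versus vehicle. Compare amplitudes as well as resistances, because if the drug enlarges the currents, an identical resistance rise will penalize treated cells more.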